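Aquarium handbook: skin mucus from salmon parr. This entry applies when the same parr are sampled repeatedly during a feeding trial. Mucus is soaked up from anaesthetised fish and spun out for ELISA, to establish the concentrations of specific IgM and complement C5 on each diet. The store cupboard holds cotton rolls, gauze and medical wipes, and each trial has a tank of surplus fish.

1. Treat wipes as the starting candidate for IgM and gauze for C5. Each tends to retain the other protein, and cotton retains both, so standardising on one material does not secure recovery.
2. Verify this with about twenty scraped samples, because few products have been examined. Prepare one 300 µL aliquot per material, plus a control, pooling small parr beforehand if necessary. Splitting removes differences between fish.
3. Load 0.45 µm filter tubes with comparable amounts of material, leaving the control bare so that it shows what was available to recover.
4. Centrifuge at 13,000 × g and 4°C for ten minutes. Assay matched filtrates together against a reference curve to avoid plate differences.
5. Compute 100 × material concentration / control concentration. Require high, consistent values for each protein, including in weak samples, where losses threaten detection.
6. Confirm that the chosen materials collect enough without harming skin. Fix their positions, since IgM can read higher near the tail, and keep their filtrates apart.
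7. Retest for any new brand, species or protein, because retention may change.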